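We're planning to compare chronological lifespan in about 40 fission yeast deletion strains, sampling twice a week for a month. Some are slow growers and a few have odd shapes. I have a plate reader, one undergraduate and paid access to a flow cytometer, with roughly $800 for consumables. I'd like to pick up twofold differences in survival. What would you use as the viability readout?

I'd use plate reader outgrowth, backed by colony counts on the hits. Three biological replicates give you about 1,000 samples, which is heavy for plating and could exhaust $800 in cytometer fees.

1. Age three independent cultures per strain, with wild type in every batch. Keep medium and aeration constant, and limit evaporation. Set day zero by each strain's entry into stationary phase.
2. At each sampling, mix well and transfer 5 µL into 145 µL of YES. Read OD600 every 15 to 30 minutes at 30°C with shaking for up to 48 hours. You'll need two 96-well runs per timepoint, so stagger the batches or use a 384-well plate.
3. Measure the delay in reaching a fixed OD relative to that culture's day zero. Each doubling time of delay means half the survival. Using each strain's own baseline and doubling time largely cancels slow growth and odd shape.
4. Pilot with twofold dilutions of wild type, a slow grower and a misshapen strain to check that you can resolve twofold differences.
5. Confirm hits by colony counts, since old cells can wake slowly and look dead in outgrowth.

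If reader time is limiting, count 10 µL spots from multichannel dilutions instead. Flow with propidium iodide suits a few follow-up strains, but measures membrane integrity rather than regrowth, and odd shapes complicate gating.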